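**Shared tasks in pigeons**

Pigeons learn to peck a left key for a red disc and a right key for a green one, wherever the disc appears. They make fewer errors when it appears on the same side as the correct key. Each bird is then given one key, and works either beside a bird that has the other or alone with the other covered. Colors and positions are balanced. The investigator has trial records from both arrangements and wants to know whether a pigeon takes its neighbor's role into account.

A bird that pecks on every trial is right whenever its own color appears and wrong otherwise. It therefore scores 50% on both compatible and incompatible trials, and the difference is zero by arithmetic. Two-choice training encourages this habit because it never rewards waiting. Simply comparing solo and paired effects can then make an ordinary spatial effect look social.

Before subtracting, calculate each bird's pecking rate to its own color (H) and to the other color (F) in every condition. Accuracy equals (H + 1 − F)/2. If both rates approach one, the solo control is uninformative.

In that case, teach go/no-go with central discs, rewarding correct pecks and correct waiting. Extend the wait gradually to the full response window. Repeat all conditions, confirming that H stays well above F. An effect that now appears alone needs no partner, although this does not prove that pigeons ignore their neighbors.

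Evidence on retraining is sparse and laboratories disagree, so check how your own birds behave before and after it.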